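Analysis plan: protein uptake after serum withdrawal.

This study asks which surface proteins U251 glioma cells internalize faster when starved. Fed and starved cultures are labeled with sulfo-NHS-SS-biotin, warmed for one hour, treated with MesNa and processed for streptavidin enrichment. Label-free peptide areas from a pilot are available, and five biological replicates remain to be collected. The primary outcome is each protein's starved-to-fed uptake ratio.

The natural first analysis divides starved areas by fed areas. However, both include surface biotin that survived stripping, which can flatten real differences or create false ones.

We will therefore begin with fluorescent streptavidin cytometry of fixed, permeabilized cells. Relative to unstripped cells, never-warmed, stripped cells will define r, and background-subtracted warmed, stripped cells will define f. Contamination will be calculated as r(1 − f)/[f + r(1 − f)], including at the lowest uptake of interest.

If it exceeds our chosen tolerance of 10%, intact, stripped and quenched cells will receive 25–50 µg/mL free streptavidin for 30 minutes at 4 °C. Five washes before lysis will keep it from masking internalized label. Because this block is not widely validated and stripping differs between labs, we will require unlabeled-level control staining and preserved intracellular staining.

Regardless of blocking, each condition's identically processed, never-warmed control will be subtracted per peptide before forming ratios. Proteins near background will be flagged. Surface pools will be measured to distinguish greater abundance from faster uptake.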